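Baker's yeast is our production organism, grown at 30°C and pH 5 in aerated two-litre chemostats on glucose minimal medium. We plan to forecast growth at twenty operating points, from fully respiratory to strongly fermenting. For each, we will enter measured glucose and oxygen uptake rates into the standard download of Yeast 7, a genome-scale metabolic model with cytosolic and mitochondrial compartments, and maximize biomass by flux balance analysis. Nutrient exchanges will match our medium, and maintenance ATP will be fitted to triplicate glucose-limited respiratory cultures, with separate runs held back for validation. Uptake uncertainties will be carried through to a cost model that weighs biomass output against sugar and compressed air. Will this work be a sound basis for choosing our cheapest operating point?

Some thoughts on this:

Can maximizing biomass capture fermentation at all? With glucose alone constrained, the model would respire everything and miss the Crabtree effect. Here oxygen uptake is also entered, so sugar beyond the respiratory allowance should spill into ethanol. That worry goes away. Maintenance could drift between conditions, but temperature and pH are constant, and its share of the ATP budget shrinks as growth accelerates, so I expect only a modest error there.

But does limiting oxygen actually limit mitochondrial ATP? Only if the proton bookkeeping is sound. Flux balance enforces conservation of mass without enforcing thermodynamics, and Yeast 7 has many reversible mitochondrial transporters. If a metabolite can leave the matrix with a proton and return without one, the cycle pumps protons for free. ATP synthase can then use them, and an optimizer will exploit any such route. I cannot be certain which cycles are open in this download, but I would not assume they are all closed.

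Would fitting maintenance absorb the error? An unlimited cycle would simply pay whatever maintenance was imposed, making the fit meaningless. A route tied to metabolic flux could be offset in respiratory cultures and still distort other conditions. Fermentation yields two ATP per glucose against roughly sixteen from respiration, so one spurious ATP adds about six percent to a respiratory budget but fifty percent to a fermentative one. The risk is inflated biomass precisely where air costs least, which could reorder the operating points. Propagating uptake uncertainties would not reveal that bias, and respiratory validation runs might not either.

I am fairly confident that the unchecked download is an unsafe basis for this choice. Before fitting, set maintenance to zero and maximize ATP hydrolysis, correcting transport reactions until it gives nothing without nutrients and about two ATP per glucose without oxygen. Then make sure the held-back runs include strongly fermenting cultures, and use the cost ranking only if their biomass yields are reproduced.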